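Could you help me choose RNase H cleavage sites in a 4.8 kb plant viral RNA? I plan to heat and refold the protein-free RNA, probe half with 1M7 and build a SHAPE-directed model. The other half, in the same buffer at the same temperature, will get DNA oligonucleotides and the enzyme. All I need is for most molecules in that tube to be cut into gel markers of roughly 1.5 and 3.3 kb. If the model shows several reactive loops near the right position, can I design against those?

Yes, use the reactivities and the model as they stand. Such models fall short when the job is to list the functional long-range pairings of a plant viral genome, partly because some of those pairings are largely unformed in refolded RNA. Your substrate, though, is the refolded RNA itself, under the very conditions you are probing. A contact that needs proteins or another folding history is absent from your digest too, and one that forms only fleetingly leaves the site open most of the time. The population average describes what your oligonucleotides will meet.

Subtract the no-reagent background, normalize the reactivities and run one restrained fold, starting with a slope of 2.6 and an intercept of −0.8 kcal/mol. Look about 1.5 kb from either end for long stretches that are both reactive and modeled as unpaired. Rank them by length and reactivity, and choose the best one whose sequence is unique in the RNA. Order a complementary DNA oligonucleotide of about 20 nucleotides and run your standard digest with it.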